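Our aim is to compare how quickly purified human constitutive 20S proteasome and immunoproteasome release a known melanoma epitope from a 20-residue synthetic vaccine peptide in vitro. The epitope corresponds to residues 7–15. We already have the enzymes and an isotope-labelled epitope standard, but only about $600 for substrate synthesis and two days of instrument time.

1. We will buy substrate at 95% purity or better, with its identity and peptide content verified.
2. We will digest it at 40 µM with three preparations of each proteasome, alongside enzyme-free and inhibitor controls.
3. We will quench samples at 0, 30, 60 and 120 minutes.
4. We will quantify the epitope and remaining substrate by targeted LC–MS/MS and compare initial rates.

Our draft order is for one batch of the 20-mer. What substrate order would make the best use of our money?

Releasing residues 7–15 takes two cuts, so I expect some substrate to end up as fragments 1–15 and 7–20, and some to be cut inside the epitope. That makes me wonder whether to buy those intermediates too. They would help explain a difference between the enzymes, but the aim is to measure release from the vaccine peptide, and the 20-mer and labelled standard already allow that.

Could something else be mistaken for released epitope? Free epitope in the synthesis would show at time zero, and cleavage by a contaminating peptidase should persist with the inhibitor. Truncated impurities might be processed faster than the full peptide, but both enzymes receive the same small amount, so I doubt a second batch would change the comparison. Proteasomes can also splice fragments together, though a spliced product would have to match the epitope in mass, retention time and fragment ions to mislead this assay.

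I am less comfortable about what happens after release. The epitope can re-enter a proteasome and be destroyed, and the two enzymes may do that at different speeds. Intermediates can also return for their second cut, making epitope appear faster later on. Both effects should be smallest while intact substrate dominates, but without knowing the enzyme concentration I cannot assume that still holds at 30 minutes. This affects the sampling schedule and needs no extra peptide species.

Quantity is no obstacle. At roughly 2.2 kDa, a 100 µL digest at 40 µM uses about 9 µg, so even thirty reactions need less than 0.3 mg. Instrument time is tighter, but six digests with six inhibitor controls and a few blanks give about sixty samples, leaving some room in two days at twenty minutes per injection.

I would keep the draft order and buy one batch of the unlabelled 20-mer, about 2 to 5 mg at 95% purity or better, with verified identity and content and the same termini as the vaccine peptide. I am fairly confident that this is the best use of the money. My one precaution is to add quenches at about 5 and 15 minutes, so that you can fit rates where epitope rises linearly and most of the substrate remains.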